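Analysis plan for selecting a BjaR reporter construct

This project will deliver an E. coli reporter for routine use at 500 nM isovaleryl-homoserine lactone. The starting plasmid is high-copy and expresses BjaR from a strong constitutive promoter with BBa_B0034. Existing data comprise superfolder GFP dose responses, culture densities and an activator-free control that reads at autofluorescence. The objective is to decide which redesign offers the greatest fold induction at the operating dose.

The primary candidate will use BBa_B0033 to reduce nominal BjaR translation a hundredfold, with the parent and an even weaker design as comparators. Strong expression will not be presumed best, because surplus activator can both inflate the baseline and depress the plateau. As the supporting evidence is limited, Hill fits will estimate these two quantities separately for each construct. We expect weakening to raise the half-maximal concentration, EC50. We will select the highest induced-to-baseline ratio among constructs whose baseline exceeds autofluorescence and for which EC50 × 19^(1/h) ≤ 500 nM, where h is the Hill coefficient.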